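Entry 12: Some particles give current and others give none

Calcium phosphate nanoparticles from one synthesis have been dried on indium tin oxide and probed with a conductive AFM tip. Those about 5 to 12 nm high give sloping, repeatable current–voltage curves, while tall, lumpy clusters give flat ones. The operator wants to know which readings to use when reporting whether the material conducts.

Calling the small particles conductive could be a false positive, and calling the clusters insulating could be a false negative. Tip–substrate leakage can persist to about 20 nm despite drying, while bad contacts within clusters can block current. The leakage range differs between labs and is sometimes far shorter, so test it locally.

1. Mount vaterite and gold references spanning the sample's heights on the same substrate. Vacuum-dry everything overnight, then measure dry with matching tips and settings.
2. Record each sweep's actual gap, h = z(tip in contact) − z(substrate). Do not use diameter.
3. Plot the near-zero-bias slope, dI/dV, against h for all three materials.
4. Find where vaterite drops to the noise while gold remains high. **Interpret only readings above this height.**
5. Replace lumpy clusters with thick pieces that look continuous in topography. Conduction there supports single-particle conduction without proving it.

If current appears only below the cutoff, or below about 20 nm without references, report it as indistinguishable from leakage. Whether the particles conduct then remains open.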